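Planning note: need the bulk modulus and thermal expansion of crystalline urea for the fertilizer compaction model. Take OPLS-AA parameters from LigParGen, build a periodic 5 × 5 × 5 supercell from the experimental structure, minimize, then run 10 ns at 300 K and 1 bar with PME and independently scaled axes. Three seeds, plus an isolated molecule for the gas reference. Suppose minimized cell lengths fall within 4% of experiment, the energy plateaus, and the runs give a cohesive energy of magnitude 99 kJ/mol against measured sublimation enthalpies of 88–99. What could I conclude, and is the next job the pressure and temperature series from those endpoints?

Minimized cell lengths within 4% show that the force field has a local minimum near the experimental structure. The plateau shows that the simulation settled into some state, and the cohesive energy measures how far that state lies below the gas. Using the endpoints for a bulk modulus and thermal expansion requires something further, namely that the state after 10 ns at 300 K is still the urea crystal.

None of these results establishes that. The only structural comparison comes before heating, and minimization cannot cross the barriers that thermal motion can. With generic parameters and independently scaled axes, molecules could rotate and the cell could deform into another packing. A rearranged solid would retain plenty of hydrogen bonds and might differ by only a few kJ/mol, well inside the 11 kJ/mol spread of the measurements. Its energy would plateau too, and all three seeds could agree because they share one force field. Its stiffness and expansion, which depend on how the hydrogen bonds are oriented, could nevertheless be quite different.

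The other concerns are smaller. Adding RT to the cohesive energy gives a sublimation enthalpy near 101.5 kJ/mol, slightly high but no reason to reject the model. PME handles the long-range electrostatics, and 10 ns is ample for an intact small crystal to relax its volume. You could conclude that the model gives roughly the right cohesion, with the phase still unidentified.

The next job is to compare the last few nanoseconds of each existing trajectory with the experimental structure, which needs no new simulation. Average the cell and molecular positions, and see whether a and b remain equal near 5.66 Å, c stays near 4.71 Å, and the head-to-tail chains still run along c with neighbouring molecular planes perpendicular. If that packing survives in all three seeds, with lengths within a few percent, start the pressure and temperature series from those endpoints. If it does not, switch to parameters developed for crystalline urea and restart from the experimental structure.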